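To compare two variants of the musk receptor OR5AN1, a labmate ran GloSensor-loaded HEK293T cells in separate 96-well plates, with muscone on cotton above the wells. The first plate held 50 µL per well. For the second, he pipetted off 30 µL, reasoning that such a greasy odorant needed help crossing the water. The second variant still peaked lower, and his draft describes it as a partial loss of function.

Rerun both variants side by side at 50 µL per well, with unstimulated controls at that volume too, and compare the background-subtracted peaks. The step meant to help the second variant probably handicapped it. With only 20 µL remaining, a normal receptor can show around a third of its usual signal, even when the odorant is hydrophobic. Reasoning from transport overlooks what removing medium may do to the cells and reporter. Until the volumes match, the lower peak cannot be assigned to the variant, so that claim should come out of the draft.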